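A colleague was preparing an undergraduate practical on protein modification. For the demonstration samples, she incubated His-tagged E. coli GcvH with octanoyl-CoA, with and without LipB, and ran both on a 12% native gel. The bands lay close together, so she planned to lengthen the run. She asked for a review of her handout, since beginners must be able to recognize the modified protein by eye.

Change the gel before extending the session. At 12% acrylamide, an SDS gel distinguishes these forms better than a native one. It is easily overlooked because octanoylation adds just 126 Da, yet the migration of this small acidic protein tracks its mass poorly. Have students stop the reactions in SDS loading buffer, to 1×, and load apo protein, the no-enzyme control, the reaction and an apo/product mixture. State in the handout that octanoyl-GcvH is the faster, lower band. Rehearse with the mixture until it gives a clear doublet.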